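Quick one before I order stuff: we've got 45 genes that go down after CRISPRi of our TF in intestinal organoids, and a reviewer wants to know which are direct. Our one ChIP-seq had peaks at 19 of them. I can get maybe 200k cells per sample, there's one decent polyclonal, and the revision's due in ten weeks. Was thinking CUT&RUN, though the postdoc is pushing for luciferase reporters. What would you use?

I'd use CUT&RUN. It suits 200k cells and tests binding at all 45 endogenous loci, whereas luciferase only shows that a fragment can respond out of context.

Run three replicates each of control and CRISPRi organoids, since signal loss on knockdown validates your polyclonal. Include IgG, H3K4me3 and spike-in, start with 0.5 µg antibody, and sequence 5 to 10 million read pairs each. Remove Matrigel thoroughly.

Pilot in the first fortnight against your ChIP peaks. If signal is weak, try 0.1% formaldehyde for one minute, then fall back on ChIP-qPCR from pooled organoids.

Call bound genes that drop early after knockdown likely direct. Both antibody assays can miss occupied sites, so report genes with a promoter motif but no peak as possibly direct, binding unconfirmed, and reserve "likely indirect" for those with neither. Add reporters for two or three elements, with motif mutants, if the reviewer wants functional evidence.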